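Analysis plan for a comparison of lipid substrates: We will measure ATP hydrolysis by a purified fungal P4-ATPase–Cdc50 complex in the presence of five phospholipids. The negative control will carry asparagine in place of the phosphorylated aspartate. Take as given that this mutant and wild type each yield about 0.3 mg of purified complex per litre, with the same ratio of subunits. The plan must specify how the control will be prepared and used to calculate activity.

Aspartate mutants make poorly matched controls when they yield little complex, as happens with Drs2p–Cdc50p D560N overexpressed in yeast, where E342Q is used instead. Our mutant supplies both subunits in wild-type amounts, so no replacement or extra culture is needed.

We will grow equal culture volumes, purify them in parallel and assay equal amounts of complex. For each lipid, we will subtract the mutant rate from the wild-type rate and divide by the amount of complex per reaction. The lipids will be ranked on those values, with the aspartate mutant as the control throughout.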